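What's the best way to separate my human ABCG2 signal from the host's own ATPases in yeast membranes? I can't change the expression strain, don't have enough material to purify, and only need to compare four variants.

Use the activity sensitive to Ko143, a selective ABCG2 inhibitor. Assay each variant with and without about 1 µM at matched DMSO, and confirm that empty vector membranes show no difference. Vanadate alone won't work because it also inhibits Pma1 and the host's ABC pumps.

Lower the background by working at pH 7.5 with 5 mM azide, 50 mM nitrate and 0.2 mM molybdate, and normalise to ABCG2 levels on a western. To suppress Pma1, starve the cells for an hour in ice-cold water, then freeze and thaw the membranes once. ABCG2 may lose some activity too, so check a fresh portion and match handling and storage times throughout.

Check that 10 µM Ko143 inhibits no further, as variants can differ in sensitivity. If one resists, subtract a catalytically dead E211Q control instead. If the signal is small, try adding cholesterol with cyclodextrin, since ABCG2 works poorly in yeast's sterols.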